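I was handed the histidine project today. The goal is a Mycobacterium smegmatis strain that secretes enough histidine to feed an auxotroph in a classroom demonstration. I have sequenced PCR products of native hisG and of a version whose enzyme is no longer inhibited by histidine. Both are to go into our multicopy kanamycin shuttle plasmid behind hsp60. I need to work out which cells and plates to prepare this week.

Most people would build both plasmids in DH5α first, and that was my instinct. But hsp60 also drives expression in E. coli, so my cloning host would be making an enzyme it cannot restrain. Feedback-resistant trpE can be unrecoverable this way while its parent clones normally, and neither rich broth nor the lack of a partner subunit guarantees safety. Extra colony picking is unlikely to help.

My first job is therefore to make electrocompetent M. smegmatis, which will get most of the mutant ligation. I will clone directionally, desalt into water and pulse at 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. Ligations transform poorly, so the entire recovery goes onto 25 µg/mL kanamycin for three to five days. I will screen by junction PCR, then digest and sequence amplicons covering the promoter and gene, without passing anything back through E. coli.

The trpE evidence is slim, and hisG is my extrapolation. A little of each ligation in DH5α will check it, since getting only native clones would suggest selection against the mutant.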